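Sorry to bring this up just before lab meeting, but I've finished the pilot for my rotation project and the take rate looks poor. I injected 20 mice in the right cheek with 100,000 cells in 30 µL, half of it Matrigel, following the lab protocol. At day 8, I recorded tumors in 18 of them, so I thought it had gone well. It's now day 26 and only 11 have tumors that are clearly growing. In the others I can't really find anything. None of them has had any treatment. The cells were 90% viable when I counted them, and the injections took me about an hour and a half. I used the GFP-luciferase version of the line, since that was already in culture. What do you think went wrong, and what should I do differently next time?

My best bet is immune rejection of the GFP-luciferase cells, assuming your mice are immunocompetent. Both proteins are foreign antigens, and tumors expressing them often regress in the second or third week. Your day 8 count was probably also optimistic, so some may never have taken. Matrigel and swelling can feel like a tumor, and calipers include normal cheek muscle, so even a reading near 100 mm³ can mean almost no tumor.

The other likely contributor is the 90 minutes of injecting, during which cells settle and lose viability. Check the failures against injection order. If they cluster late, suspect handling, whereas scattered lumps that clearly grew and then shrank suggest rejection. Luciferin imaging of the nine will show whether any labeled cells remain.

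Next time, compare parental and labeled cells in about ten mice each, alternating between groups. Use low-passage, mycoplasma-negative cells, prepare batches you can inject within 30 minutes, keep cells and syringes on ice, and mix before each draw. Recheck viability afterward, and count a take only after imaging confirms it or consecutive measurements show growth well beyond what the uninjected cheek reads.

If only the parental line takes well, use it, or try reporter-tolerant mice if you need bioluminescence. If both struggle, have someone watch your injections and try 500,000 cells.

For lab meeting, report 11 of 20 growing at day 26, with the day 8 count as unconfirmed and that comparison as your next step. Catching this is what a pilot is for.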